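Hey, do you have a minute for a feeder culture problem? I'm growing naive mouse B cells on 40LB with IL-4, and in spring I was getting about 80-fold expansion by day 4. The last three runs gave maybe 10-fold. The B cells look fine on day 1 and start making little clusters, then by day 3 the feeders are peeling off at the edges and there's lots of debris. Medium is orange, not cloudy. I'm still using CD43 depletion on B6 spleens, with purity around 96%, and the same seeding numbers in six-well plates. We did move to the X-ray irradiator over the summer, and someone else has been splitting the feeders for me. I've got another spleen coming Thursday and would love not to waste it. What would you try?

My best bet is that the feeders are failing, with the new irradiator as the first suspect. The same nominal dose can behave differently with X-rays, depending on filtration, shelf height and liquid depth. Underdosed 40LB cells keep growing, exhaust the medium and peel off as a sheet, which fits your day 3 timing. Too much dose is also possible, but tends to leave a thinning layer of dying cells. Ask the facility to confirm the delivered dose in your actual setup.

Next is the stock itself. These are 3T3 derivatives, and repeated overgrowth selects for cells that lose contact inhibition, while CD40L and BAFF expression can drift. Ask about passage number and confluence at splitting, stain for CD40L, and thaw an early vial today. Run a mycoplasma test too, since clear medium doesn't exclude it.

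Before Thursday, plate irradiated feeders alone and count them on days 1 and 3 if time allows. Rising counts mean inadequate arrest, while heavy loss suggests excess dose or unhealthy cells.

Then split the spleen across current and freshly thawed feeders, each arrested by either X-rays or mitomycin C. A usual starting point is 10 µg/ml for two to three hours, followed by at least three thorough washes, because carryover stops B cells dividing. Use the old irradiator instead if it's available. Plate feeders the day before and keep a feeder-only well for each condition. Rescue by mitomycin implicates irradiation, while rescue by the thaw implicates the stock. If the layers hold but expansion stays poor, try fresh IL-4 and 2-mercaptoethanol and check whether the serum lot changed.

One spleen gives far more B cells than this needs, so freeze the rest for another round.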